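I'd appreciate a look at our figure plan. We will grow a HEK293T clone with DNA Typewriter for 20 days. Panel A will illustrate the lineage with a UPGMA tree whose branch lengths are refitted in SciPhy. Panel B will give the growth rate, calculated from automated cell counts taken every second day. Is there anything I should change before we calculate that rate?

You can calculate it as planned. Re-dating a fixed UPGMA tree more than doubles inferred HEK293T growth when a constant-rate model is fitted to the resulting branching times. Your rate comes from repeated cell counts, so those times never enter it.

Plot the natural logarithm of cell number against day, correcting for any splits, and fit a straight line over the exponential phase. The slope is the net growth rate r, and ln(2)/r is the doubling time. Keep panel A as an illustration, and report the count-based rate in panel B.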